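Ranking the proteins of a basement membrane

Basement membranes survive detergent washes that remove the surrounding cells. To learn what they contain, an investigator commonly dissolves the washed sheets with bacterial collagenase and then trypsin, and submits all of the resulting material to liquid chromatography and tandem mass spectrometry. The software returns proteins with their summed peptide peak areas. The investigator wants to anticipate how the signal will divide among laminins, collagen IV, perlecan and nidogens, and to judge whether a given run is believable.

The usual approach is to reason that collagenase destroys collagen, and to place collagen IV below perlecan or beside the nidogens. Its flaw is that it confuses sequence coverage with signal. A tryptic search does miss the helical fragments, but every chain also ends in a globular NC1 domain that resists collagenase. These plentiful domains probably yield intense tryptic peptides. When the whole digest is analyzed, collagen IV should be predicted as a leading component, and a nidogen-sized forecast can be about fourfold too low.

The work proceeds in six steps.

1. Suspend the washed membranes in 150 µL PBS, add 50 µL collagenase at 1,000 U/mL, and hold at 37°C for 24 hours.
2. Without removing any liquid, reduce, alkylate and digest with trypsin overnight.
3. Verify by centrifugation and microscopy that everything has dissolved, since neither enzyme achieves this alone.
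4. Desalt the complete digest and run three injections of 2 µg.
5. Perform an ordinary tryptic search and set aside cellular contaminants, whose contribution varies widely. Express each chain and family as 100 × its area / total matrix area.
6. Confirm that collagen IV ranks high and that its α1:α2 ratio approaches 2:1, using replicate scatter to decide how close is close enough. If the signal is weak, examine solubilization and NC1 peptides before blaming the enzyme.

In retinal vessels, expect collagen IV to carry something like a sixth of the matrix signal. Laminins together carry a fifth to a quarter, and perlecan a tenth or less, so a high rank need not mean first place.

These guides rest on little evidence and describe signal, which may understate true collagen content. They may fail with other tissues, spectral counting or a discarded collagenase supernatant. The role of NC1 is also unproven, but readers can check where their own strongest peptides map.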